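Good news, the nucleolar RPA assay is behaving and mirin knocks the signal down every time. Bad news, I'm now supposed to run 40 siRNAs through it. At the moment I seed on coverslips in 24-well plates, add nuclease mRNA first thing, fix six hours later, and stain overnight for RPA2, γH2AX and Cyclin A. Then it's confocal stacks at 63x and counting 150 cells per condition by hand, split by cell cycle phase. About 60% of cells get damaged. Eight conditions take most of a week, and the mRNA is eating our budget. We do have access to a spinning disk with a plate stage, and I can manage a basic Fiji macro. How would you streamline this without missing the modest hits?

Move to 96-well imaging plates on the spinning disk and automate the scoring. Each well needs about a sixth of the mRNA, and 40 siRNAs in duplicate fit on one plate with controls.

- Run one pilot plate to titrate the mRNA, including a partially inhibitory mirin dose to prove you can detect modest effects.
- Compare fixation at 1, 2, 4 and 6 hours in that pilot. Early nucleolar RPA is largely confined to S/G2, but by six hours G1 cells can have it too, possibly from repeated cutting, which blurs your phase split. Take the earliest time with clear γH2AX in both groups and RPA well above background in S/G2, probably two hours for I-PpoI.
- Reverse transfect siRNAs at 10 to 20 nM, 48 to 72 hours ahead, keeping your staining. Scatter eight non-targeting wells across the plate, plus CtIP siRNA, mirin and no-mRNA controls.
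- Take short stacks at 40x, aiming for at least 500 damaged cells per siRNA. Return to 63x only if the pilot loses sensitivity.
- In Fiji, segment nuclei on DAPI, gate on γH2AX and split by Cyclin A. Measure RPA2 intensity, since yes/no scoring hides partial effects. Include nucleolar interiors as well as γH2AX caps, as early foci can precede caps. Check the macro against your hand-counted images.
- Run three independent plates with different layouts, normalise to each plate's non-targeting wells, and treat plates as your replicates.

Track cell number, percentage damaged and Cyclin A fraction too, so toxicity, poor delivery or cell cycle shifts don't pass as hits. Shortlist generously, then confirm with two independent siRNAs and a knockdown check. Pool and aliquot enough mRNA for the whole screen before starting, as batch variation could swamp a modest hit.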